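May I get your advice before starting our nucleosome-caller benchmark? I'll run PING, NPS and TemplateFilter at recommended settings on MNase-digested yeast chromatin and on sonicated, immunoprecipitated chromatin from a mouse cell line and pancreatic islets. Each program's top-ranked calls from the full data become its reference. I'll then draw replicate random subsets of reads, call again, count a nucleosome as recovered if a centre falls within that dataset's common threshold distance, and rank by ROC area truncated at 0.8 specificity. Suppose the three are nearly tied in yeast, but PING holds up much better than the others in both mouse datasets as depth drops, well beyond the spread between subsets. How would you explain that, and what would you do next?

The datasets pose different problems. MNase cuts close to nucleosome edges, and the small yeast genome gives many reads per nucleosome, so even thinned data contain sharp peaks that any sensible caller can find. Sonicated mouse ChIP data have more variable fragment ends and sparser, uneven coverage. PING models the forward and reverse reads probabilistically, with prior information that steadies estimates when reads are few. NPS and TemplateFilter depend more on a recognisable local peak shape, which deteriorates as reads are removed.

One concern is that the matching distance or ROC truncation favours PING. Either could reorder close competitors. However, the same rules apply to every program within a dataset, and the gap is large, emerges as depth falls and appears in two different mouse materials. For scoring alone to explain it, the rivals' calls would have to fall repeatedly just outside the threshold, or their curves regain the loss at low specificity, where calls are least useful. That is an unlikely main explanation.

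A second concern is that each program supplies its own reference, so a consistently misplaced call still counts as recovered. This limits the claim to stability under reduced depth, but it is an appropriate design for that question and avoids treating any one program as the truth.

The likeliest explanation is that PING really is more robust to read loss in sparse, sonicated ChIP data, while the yeast data are too easy to separate the methods. The benchmark can proceed and the result be reported in those terms, without attributing it to species or sonication alone. The next step is to see whether the stable calls preserve biology, for example positioned nucleosomes flanking independently mapped transcription factor sites at reduced depth, ideally compared with paired-end MNase data. Rescoring at a few distances is a cheap supplement and should preserve PING's lead.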